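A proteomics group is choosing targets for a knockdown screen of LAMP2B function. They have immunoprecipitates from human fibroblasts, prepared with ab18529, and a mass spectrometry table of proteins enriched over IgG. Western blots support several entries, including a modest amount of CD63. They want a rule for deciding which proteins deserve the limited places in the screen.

Start with what the beads collect. Because ab18529 can precipitate substantial LAMP2A, a candidate's background-corrected signal is roughly

S = aA + bB,

where A and B are the captured amounts of each isoform, and a and b are the candidate signal carried per unit. Enrichment over IgG shows only that S is positive. Selection requires positive b, yet a is already positive for CD63 and Alix. Shared luminal peptides cannot separate the terms.

Measure A by blotting the eluate with anti-LAMP2A ab18528. On the same unsaturated blots, run an ab18528 pulldown, whose candidate-to-LAMP2A ratio estimates a. Since

S/A = a + bB/A,

similar ratios in both pulldowns suggest that LAMP2A explains the signal. This is an unvalidated approximation, and tail antibodies may displace partners.

The stronger test therefore sets A to zero. Disrupt exon 9A, verify that LAMP2B and the candidate remain in the lysate, and precipitate again. Give screen places to proteins that persist there but disappear without LAMP2B. Measure A with your own lot, because the underlying evidence is qualitative and limited to one human line.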